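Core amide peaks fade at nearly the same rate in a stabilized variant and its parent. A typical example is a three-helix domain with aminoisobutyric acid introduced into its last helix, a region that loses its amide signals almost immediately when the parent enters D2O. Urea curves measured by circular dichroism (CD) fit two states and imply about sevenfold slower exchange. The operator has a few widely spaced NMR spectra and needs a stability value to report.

Most people first repeat the titration, but reproducibility cannot settle this. Ellipticity includes the loose last helix, and its transition can merge with core unfolding into one smooth curve. Strengthening that helix may raise the apparent stability substantially while core exchange hardly changes.

Repeat the exchange instead, designing it for a small difference.

1. Match pH and temperature between methods, and check self-association. Organic co-solvents can weaken dimers but may hide local differences.

2. Sample both proteins identically and densely between one quarter and three times the parent's core half-life, adding a few late spectra. Target 5% rate precision.

3. Record early one-dimensional spectra to seek stronger effects around the substitution.

4. Obtain protection factors from PF = k_intrinsic/k_observed. For EX2 exchange, report RT ln(PF_variant/PF_parent) from the most protected amides as the global gain, and label the CD value as apparent.

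Support for this explanation is narrow. Check it by looking for narrower amide lines, more helical shifts and slower protease cleavage in the modified helix.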